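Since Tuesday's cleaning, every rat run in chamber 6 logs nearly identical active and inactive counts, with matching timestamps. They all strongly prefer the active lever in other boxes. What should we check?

Most likely the two lever inputs are electrically bridged, so one press registers on both. Rats can't produce matching timestamps, and the timing points to the cleaning.

With the box empty, open the input test screen and press each lever ten times, watching both channels. Then power down and check these in order:

- Look for liquid or residue in the lever connectors and connection panel. Clean with isopropyl alcohol and dry overnight, replacing anything corroded.
- Compare the wiring with a good box, since a plug may have gone back in the wrong place. If one lever triggers both channels and the other does nothing, suspect this or the input mapping.
- Inspect for pinched or chewed cables, and swap in good ones individually.
- Confirm that chamber 6's software configuration assigns the levers to separate inputs, especially if anyone reloaded it.

If both channels still fire, swap the chamber's interface connection with a good box's. A fault that follows the chamber is in its panel or wiring, while one that stays with the port is in the card or configuration.

Keep rats out until each lever counts separately and only the active one delivers. Flag all chamber 6 sessions since Tuesday and treat their lever counts as invalid. Check the reward logs too, because inactive presses may have been reinforced.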